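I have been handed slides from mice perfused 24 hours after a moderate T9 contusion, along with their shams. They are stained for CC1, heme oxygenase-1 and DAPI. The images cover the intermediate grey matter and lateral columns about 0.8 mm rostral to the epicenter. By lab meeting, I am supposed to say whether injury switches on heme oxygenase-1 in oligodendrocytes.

Before counting, I need to know what CC1 marks here. It should serve in the lateral columns, but grey matter neurons this close to a fresh contusion can turn CC1-positive. A neuronal enzyme would then look newly induced in oligodendrocytes. Tidy shams won't reassure me, since it takes injury to produce that labelling.

I'll keep the two regions apart and request more sections at the same level, adding NeuN and SOX10. Support for the neuronal labelling is only qualitative, so I have no correction factor to borrow. I'll count how many CC1-positive cells carry NeuN in each group. I'll also flag big cells with big, pale nuclei, because damaged neurons can lose NeuN.

Then I'll calculate enzyme positivity per mouse, once for neurons and once for cells with both CC1 and SOX10. Only a rise in the latter supports induction in grey matter oligodendrocytes.

If the staining isn't ready, my oligodendrocyte conclusions will cover white matter alone. I'll say the grey matter cells are unidentified and could be neurons.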